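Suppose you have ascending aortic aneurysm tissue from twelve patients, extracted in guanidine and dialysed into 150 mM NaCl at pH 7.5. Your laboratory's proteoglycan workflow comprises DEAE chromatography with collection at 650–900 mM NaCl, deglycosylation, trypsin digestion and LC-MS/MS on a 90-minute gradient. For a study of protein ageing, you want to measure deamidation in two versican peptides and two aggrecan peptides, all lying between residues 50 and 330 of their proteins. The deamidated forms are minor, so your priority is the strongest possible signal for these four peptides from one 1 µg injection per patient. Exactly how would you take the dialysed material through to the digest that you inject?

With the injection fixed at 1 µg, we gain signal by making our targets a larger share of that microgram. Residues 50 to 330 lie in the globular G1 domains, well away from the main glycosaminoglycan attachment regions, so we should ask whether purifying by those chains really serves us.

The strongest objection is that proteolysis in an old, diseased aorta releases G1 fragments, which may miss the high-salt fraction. Does the column keep a larger share of our G1 than it keeps of total protein? Only then do we gain signal per microgram. Keeping a tenth of the protein but a twentieth of the G1, for example, would halve it. Cleaved G1 can stay anchored to hyaluronan in tissue and accumulate, so the share without chains could be large, while other proteins will still accompany the proteoglycans at high salt.

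We cannot settle that balance from principles. What has been found experimentally in aneurysmal aorta is that proteoglycans overall gain only about threefold, and that versican and aggrecan G1 peptides tend to come out weaker than in the starting extract. The evidence is thin and gives no figure for our four peptides, though paired injections from one patient would show it.

We would skip DEAE, since it risks losing more G1 than enrichment repays. Take the unfractionated dialysate, deglycosylate without PNGase F, which itself converts asparagine to aspartate, then denature, reduce and alkylate. Digest briefly with trypsin near neutral pH to limit artificial deamidation, desalt and inject 1 µg.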